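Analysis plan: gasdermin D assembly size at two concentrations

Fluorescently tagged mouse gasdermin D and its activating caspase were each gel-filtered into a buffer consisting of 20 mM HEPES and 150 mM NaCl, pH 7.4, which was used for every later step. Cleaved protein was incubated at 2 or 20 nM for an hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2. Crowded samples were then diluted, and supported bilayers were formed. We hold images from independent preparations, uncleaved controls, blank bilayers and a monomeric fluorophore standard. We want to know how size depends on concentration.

Proceed with standard spot counting and brightness fitting on the existing images. Buffer chemistry can undermine this analysis when nanomolar gasdermin D meets DTT, TCEP or 2-mercaptoethanol, which at 1 mM can suppress stable membrane association. Here both proteins were exchanged into plain HEPES saline and stayed in it, so there is no source of reductant and no reason to repeat the incubations.

1. Correct the images for camera offset and uneven illumination. Exclude damaged membrane regions using the same criteria throughout.
2. Set a detection threshold from the blank bilayers and confirm that it detects the monomeric standard. Apply it to all samples.
3. Divide spot counts by usable area and multiply by any dilution made after incubation. Compare with uncleaved protein, which should give fewer spots.
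4. Measure each isolated spot's background-subtracted intensity in the earliest frames, before appreciable bleaching. Record how many spots are saturated or overlapping, since excluding them can bias sizes downward.
5. Obtain the single-fluorophore brightness from the standard under matching acquisition settings.
6. Fit each intensity distribution with Gaussians centered at integer multiples of that value. Correct for nonfluorescent tags with a binomial model, using the tag's fluorescent fraction.
7. Compare the corrected distributions between concentrations, treating independent preparations as the replicates. Expect mainly dimers and trimers at 2 nM and larger assemblies at 20 nM. Label samples by their incubation concentration, regardless of later dilution.
8. Report density and size separately, each with its uncertainty. Make no claim about permeabilization without a leakage assay.

The report will state the buffer composition. Evidence on reductant sensitivity varies among laboratories, so anyone transferring this assay to a reducing buffer should check spot density with and without the additive. The present analysis does not depend on that comparison.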